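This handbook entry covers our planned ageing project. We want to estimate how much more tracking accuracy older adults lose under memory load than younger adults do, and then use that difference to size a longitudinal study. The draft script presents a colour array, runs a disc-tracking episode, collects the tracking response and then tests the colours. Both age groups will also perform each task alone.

Change the script before estimating the age difference. Tracking placed inside a colour retention interval often shows no cost, even after calibration, so you could end up comparing two values near zero.

1. Calibrate speed, then colour count, to 70% correct for each person, with each task performed alone. This gives everyone comparable baselines.
2. Present colours and tracking targets together, show both probes together after the motion, and only then ask one question at random. This combination reveals costs in both tasks, although why it differs from the draft's sequence is unsettled.
3. Use identical displays in single-task blocks, so that only the demand changes.
4. Collect about 250 responses per task and load from each person, since individual tracking costs can be hard to detect.
5. Fit logistic regressions with task, load and their interaction. Calculate each cost as logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].
6. Inspect individual costs, because averages can conceal them.

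Describe any age effect as a difference in general interference, and size the longitudinal study from these tracking costs and their spread.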